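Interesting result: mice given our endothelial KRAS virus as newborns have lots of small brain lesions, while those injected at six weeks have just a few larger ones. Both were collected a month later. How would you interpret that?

Most likely, age changes how many transduced cells can start a lesion. Newborn brain endothelium is proliferating and sprouting, so KRAS can tip many sites into malformation. By six weeks it is largely quiescent, and perhaps only a few permissive sites respond. Those may grow larger because they have higher flow, arise in bigger vessels or share the blood supply with fewer competing shunts.

The main alternative is delivery. A fixed dose gives a newborn over ten times more vector per gram, and tropism can change with age. Dividing cells also dilute AAV genomes, if that's your vector, which could limit lesion growth in pups. Check too whether any pups died early, removing the largest lesions, and whether the big adult lesions are merged clusters or mostly haemorrhage.

I'd first inject a matched reporter at both ages, at the same dose per gram, and count labelled endothelial cells after one to two weeks. Similar transduction, with the lesion difference persisting at that dose, would support an age effect. Then give newborns a tenth, a thirtieth and a hundredth of the usual KRAS dose. Rare hits can be enough in pups, so a tenth may still give many lesions, depending on your vector. If you get a few large lesions, size probably depends on lesion burden.

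Your brains were also four and ten weeks old at collection, so keep some low-dose pups to ten weeks to see whether their lesions catch up.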